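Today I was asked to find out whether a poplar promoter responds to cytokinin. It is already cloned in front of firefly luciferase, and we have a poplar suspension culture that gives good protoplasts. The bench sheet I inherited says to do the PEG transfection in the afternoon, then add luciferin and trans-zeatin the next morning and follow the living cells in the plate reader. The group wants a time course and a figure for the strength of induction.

The first thing I need to change is that night of waiting. The plasmid will be expressed without hormone, and the enzyme made by morning could hide most of the response. With background B and hormone-dependent signal S, fold induction is 1 + S/B. A large B pushes that toward one, and dividing by each well's starting value won't rescue it. I could end up calling a working promoter unresponsive.

So I will fit everything into one day:

1. I transfect in the morning, call the last wash hour 0, and hold the cells at about 25°C.
2. At hour 6, I divide each transfection into at least four mock and four treatment wells and add D-luciferin to 200 µM.
3. I read every 5 minutes for an hour, checking that paired wells agree.
4. At hour 7, I add trans-zeatin to 1 µM, or mock, and immediately resume reading for up to 10 hours. A fast promoter might peak within 1 to 2 hours.
5. I take the area under each curve after treatment, then report treated divided by mock and treated minus mock.

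Since the reporter alone may respond weakly, I'll include a type-B response regulator as a positive control, remembering that it may lift the background too. Empty vector will keep total DNA equal, because extra plasmid lowers reporter output.

This timing comes from a single Arabidopsis culture, and the masking explanation is inferred, so poplar needs its own check. I'll try rests of 4, 6 and 8 hours alongside overnight and keep whichever best separates treated from mock relative to replicate noise, even if it is dimmer. If the wells are bright but barely induced, I'll shorten the rest first. Running qPCR on a native cytokinin target will tell me whether the cells themselves responded.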